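Reading hastily, I would take a clone's absence from integration-site sequencing to mean that it had died out. But a strict sequence identity filter can erase even a dominant clone, whose reads all fail together, possibly because their shared flank differs from the reference. Rejections can concentrate in one genuine group.

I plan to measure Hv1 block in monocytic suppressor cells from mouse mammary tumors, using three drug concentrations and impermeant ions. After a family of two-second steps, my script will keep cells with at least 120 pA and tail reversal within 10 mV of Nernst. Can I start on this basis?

My script is that identity filter, and weakly conducting cells would be the vanished clone. Their errors also share a direction, since leak pulls reversal toward zero. I would probably discard many real currents and conclude that Hv1 is uncommon here.

Unlike reads, these recordings can't simply be reprocessed. Currents often below 100 pA give unreliable tails, and the cells appear to suffer under repeated long steps. I'll remove both limits and use two-second ramps from −60 to +150 mV, read near +145 mV after subtracting each sweep's leak fit from −60 to −30 mV. For identity, I'll require reversible shrinkage at bath pH 6.4, 6.2 and 5.7, and finish with 200 µM ClGBI, expecting about 75% block.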